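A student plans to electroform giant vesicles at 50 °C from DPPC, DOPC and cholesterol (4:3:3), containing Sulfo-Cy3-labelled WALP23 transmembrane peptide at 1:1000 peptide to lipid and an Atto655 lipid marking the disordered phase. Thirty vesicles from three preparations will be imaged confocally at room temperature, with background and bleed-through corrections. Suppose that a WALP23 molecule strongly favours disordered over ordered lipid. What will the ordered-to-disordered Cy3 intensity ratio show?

Reading partitioning from intensity works best for mobile, dilute membrane probes that are about equally bright in two optically resolvable phases. This mixture should form large coexisting liquid domains at room temperature, and 50 °C is above its mixing temperature. WALP23 at 1:1000 is dilute and can diffuse between the domains after cooling.

Equal brightness deserves a check, because Cy3 fluoresces more strongly when its photoisomerisation is hindered, as it might be in ordered lipid. However, the sulfonated dye on a peptide end should sit mainly in water, sensing little of the acyl-chain packing. Its flexible attachment also limits orientation effects. A brightness difference of tens of percent is plausible as a rough estimate, whereas hiding a tenfold preference would require a tenfold difference.

Energy transfer to Atto655 could selectively dim Cy3 in the disordered phase, and bleed-through correction would not restore that signal. At a typical marker level of 0.1 mol% or less, the loss would be roughly a quarter or less. This would raise the ratio slightly without approaching a reversal, and vesicles lacking the marker would reveal its size.

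The ordered-to-disordered Cy3 ratio should therefore be well below one, with bright Cy3 coinciding with the Atto655 domains and the ordered domains appearing dim. A tenfold concentration preference, for example, would give roughly 0.1 to 0.15. Measured at the vesicle equator away from domain boundaries, the ratio is a fair approximation to the partition coefficient, although an ordered-phase signal near background should be reported as an upper limit.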